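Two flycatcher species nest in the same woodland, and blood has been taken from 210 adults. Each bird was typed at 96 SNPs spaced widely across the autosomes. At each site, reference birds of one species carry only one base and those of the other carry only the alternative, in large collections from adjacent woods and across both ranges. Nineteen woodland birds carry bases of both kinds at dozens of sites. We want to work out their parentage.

The calculation depends on what an allele reveals about its source. With ten or so microsatellites, equal lengths can arise independently in both species, and a few chance matches can make a pure bird look crossed. The very existence of the hybrids then needs testing. Here there are 96 sites with fixed differences, established locally and across the ranges, so ordinary Mendelian reasoning applies directly.

Call the alleles A and B. A pure parent always transmits its own kind, while an F1 transmits each with probability 1/2. If the two parents transmit B with probabilities p and q, then:

P(AA) = (1 − p)(1 − q)

P(AB) = p(1 − q) + q(1 − p)

P(BB) = pq

Substituting 0, 1/2 or 1 gives the proportions of AA, AB and BB for each cross. Pure birds have (1, 0, 0) or (0, 0, 1). F1s have (0, 1, 0), and F2s have (1/4, 1/2, 1/4). Backcrosses have (1/2, 1/2, 0) or (0, 1/2, 1/2).

To classify a bird, take these steps.

1. After routine quality filtering, count its AA, AB and BB sites as x, y and z.
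2. Allow for a genotyping error rate e by replacing each probability P with P(1 − e) + (1 − P)e/2.
3. For each class, calculate the likelihood L = P(AA)^x × P(AB)^y × P(BB)^z.
4. Multiply each likelihood by its class prior, and divide by the sum of these products to obtain posterior probabilities.
5. Report the best-supported class and the hybrid index, (y + 2z)/[2(x + y + z)].

Linkage makes these probabilities somewhat overconfident, and later generations may fit none of the six classes well. Neither effect gives a pure bird the other species' allele at dozens of diagnostic sites. The nineteen can be reported as hybrids and classified from the data in hand.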